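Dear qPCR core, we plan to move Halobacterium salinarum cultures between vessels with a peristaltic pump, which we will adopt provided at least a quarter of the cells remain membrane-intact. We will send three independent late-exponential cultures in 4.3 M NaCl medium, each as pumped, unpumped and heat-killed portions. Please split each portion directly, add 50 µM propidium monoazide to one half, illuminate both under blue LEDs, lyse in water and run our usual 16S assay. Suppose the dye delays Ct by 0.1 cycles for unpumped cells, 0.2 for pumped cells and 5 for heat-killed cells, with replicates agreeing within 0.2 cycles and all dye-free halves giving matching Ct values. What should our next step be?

The decision turns on whether at least a quarter of the pumped cells exclude the dye. If only a quarter did, propidium monoazide would remove most of the other three quarters from amplification and delay Ct by about 1.9 cycles. The pumped delay is 0.2 cycles, only 0.1 beyond the unpumped value, which corresponds to roughly ninety percent intact. Adding the full replicate spread still leaves about three quarters.

The main worry is that 4.3 M salt weakens binding of a cationic dye to DNA, making damaged cells look intact. Pigment and turbidity could also reduce photoactivation. However, the heat-killed portions were treated in the same medium under the same light, and their five-cycle delay means about 97 percent of the signal was suppressed. The chemistry is working far better than this decision requires.

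Heat might open cells more thoroughly than pumping does. Yet Halobacterium has only a membrane and a protein surface layer, so mechanical rupture should expose its DNA readily. To disguise a truly failing culture, more than four fifths of the DNA from broken cells would have to escape the dye, compared with three percent after heating. That seems implausible. Cells that briefly leaked and resealed would still satisfy a criterion of membrane integrity.

Destroyed cells could also vanish from the comparison if their DNA were discarded in a supernatant or lost in the tubing. Here the portions are split directly, so released DNA stays in the sample, and the matching dye-free Ct values argue against appreciable loss. Water lysis comes after illumination, when the reactive dye should be spent. Multiple genome copies affect both halves equally and cancel out.

The next step is to adopt the pump at the speed, tubing and transfer duration tested, with no further control needed. The assay cannot distinguish slight damage from none, but all three cultures clear the requirement by a margin much larger than their scatter. I am very confident that well over a quarter of the cells remain membrane-intact.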